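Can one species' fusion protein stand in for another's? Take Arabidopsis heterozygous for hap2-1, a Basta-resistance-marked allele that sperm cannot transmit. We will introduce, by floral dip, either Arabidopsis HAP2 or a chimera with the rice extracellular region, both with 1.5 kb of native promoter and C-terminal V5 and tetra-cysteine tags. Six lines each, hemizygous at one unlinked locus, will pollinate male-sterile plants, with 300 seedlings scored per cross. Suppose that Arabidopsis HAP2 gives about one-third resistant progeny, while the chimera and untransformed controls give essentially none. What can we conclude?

I first check what full rescue should give. Pollen falls into four equal classes, and only hap2-1 without the transgene fails, so one of the three successful classes carries resistance. One-third is therefore essentially complete rescue.

Could the tags be harmful? They sit on the cytoplasmic tail, and the tetra-cysteine motif could bind metals or form stray disulfides. However, the cytosol is reducing, no labelling dye is being added, and the same tagged tail works in the positive control. The tags would have to abolish activity only when paired with a rice region across the membrane, which is unlikely. That control also vindicates the promoter, dipping and male-sterile parent. Basta should be reporting only hap2-1, since resistance carried by the introduced DNA would have appeared in the chimera crosses too. Six insertions all being silenced by position is also improbable.

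What remains is whether sperm handle the chimera properly. A foreign extracellular region could misfold or be retained inside the cell, giving the same zero as a protein that reaches the surface but cannot function. These crosses cannot separate those possibilities.

I would conclude that the rice extracellular region cannot replace the Arabidopsis one in this construct. With roughly 1,800 seedlings against an expectation of 600 resistant, any residual function is very small. I would use V5 blots and sperm staining to check abundance and location before attributing the failure to fusion itself or to species-specific partners. Full-length rice HAP2 remains untested.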